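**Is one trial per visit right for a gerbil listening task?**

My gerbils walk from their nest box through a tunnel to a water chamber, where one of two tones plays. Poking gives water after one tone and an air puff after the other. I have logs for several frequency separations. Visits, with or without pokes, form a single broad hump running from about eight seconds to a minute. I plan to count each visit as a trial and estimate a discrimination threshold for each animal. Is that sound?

**Accepted answer**

Counting every visit is the standard approach, and its weakness is that it treats a momentary dash through the chamber as a decision to withhold. Where such dashes are common, they form a sharp, pokeless peak at a few seconds or less, inflate false alarms and exaggerate thresholds. Your durations form one broad hump starting around eight seconds, so there is no such group to remove. Go ahead with your plan.

For each gerbil and separation, work out (visits without a poke + 0.5)/(visits + 1). Punished visits give the hit rate H, and safe visits from those same days give the false-alarm rate F. Convert both with the inverse normal cumulative function z, take d′ = z(H) − z(F), and locate the separation where d′ passes 1.

Follow response bias using −[z(H) + z(F)]/2, and see whether pokes come later on the punished tone, which would hint at finer discrimination. Finish by repeating an easy separation to verify that the gerbils are still doing the task.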